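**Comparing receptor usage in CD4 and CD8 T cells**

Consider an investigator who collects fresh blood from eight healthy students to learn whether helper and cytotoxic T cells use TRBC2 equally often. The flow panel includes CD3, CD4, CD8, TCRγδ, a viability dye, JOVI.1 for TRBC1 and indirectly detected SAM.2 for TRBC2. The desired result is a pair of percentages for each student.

A positive gate counts only cells bright enough to enter it. Under indirect staining, JX1.1 can resolve TRBC2 on nearly two thirds of T cells where SAM.2 may show half or fewer. Restricting the denominator to single positives still underestimates usage, because the discarded cells are mostly TRBC2+.

Findings vary among laboratories, so establish performance locally. Verify that the secondary binds only SAM.2 and that the panel preserves JOVI.1 brightness. Then plot the two chains against each other for live, single CD3+TCRγδ− lymphocytes in each subset. An acceptable stain yields two discrete clusters, roughly 1–2% double positives and double negatives of about 3% or less. If it passes, divide the TRBC2+ count by the subset's total. Otherwise, change the reagent.

When no validated reagent is available, healthy resting cells with two clean TRBC1 peaks permit an estimate. Place a threshold in the valley and report the percentage below it as inferred TRBC2. Clinical specimens call for validated dual staining, as malignant cells may lack both chains and even nonmalignant samples can show false TRBC1-dim subsets.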